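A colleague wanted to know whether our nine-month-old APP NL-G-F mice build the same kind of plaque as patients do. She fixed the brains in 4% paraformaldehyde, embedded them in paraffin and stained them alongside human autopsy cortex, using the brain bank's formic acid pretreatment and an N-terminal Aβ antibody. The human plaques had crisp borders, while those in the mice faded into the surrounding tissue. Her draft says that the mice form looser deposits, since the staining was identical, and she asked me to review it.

The mouse tissue met formic acid after only paraformaldehyde (PFA) fixation. Human plaques tolerate such treatment, but knock-in plaques can come out looking diffuse, perhaps because PFA holds rapidly formed deposits too weakly. Identical staining therefore does not ensure equal preservation.

She should change the fixative before claiming a species difference. Bouin's fluid gives solid plaques and consists of saturated aqueous picric acid, 37% formaldehyde and glacial acetic acid at 15:5:1. Picric acid is explosive when dry.

She should perfuse new mice with PBS and immediately immerse the brains in Bouin's for one day, putting one hemisphere from a few animals into PFA instead. After embedding, she can cut 6 µm sections, dewax them and apply 98% formic acid for four minutes. She should repeat her stain, double-label Aβ38 and Aβ42, and image paired hemispheres at identical settings.

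The evidence for this effect is qualitative, so those pairs are her check. Whatever changes with fixative cannot be credited to species. Until then, the draft should call the diffuseness possibly artefactual.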